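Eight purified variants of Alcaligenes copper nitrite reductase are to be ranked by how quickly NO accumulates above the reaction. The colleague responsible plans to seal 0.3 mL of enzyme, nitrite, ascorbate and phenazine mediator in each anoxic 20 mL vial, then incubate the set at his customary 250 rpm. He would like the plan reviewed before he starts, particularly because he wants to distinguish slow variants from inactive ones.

Most people would shake to release NO. Yet shaking lowers activity in comparable Kuenenia assays, and might conceal slow variants here. Whatever lies behind that loss, a direct check settles his choice. He should keep his large headspace and run one enzyme batch in triplicate at both zero and 250 rpm, matching temperature, fill and anoxic technique. Nitrite consumption at two and four hours, minus each setting's enzyme-free blank, gives the rates. Without a gain from shaking that convincingly outstrips replicate differences, he should rank the variants at zero rpm.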